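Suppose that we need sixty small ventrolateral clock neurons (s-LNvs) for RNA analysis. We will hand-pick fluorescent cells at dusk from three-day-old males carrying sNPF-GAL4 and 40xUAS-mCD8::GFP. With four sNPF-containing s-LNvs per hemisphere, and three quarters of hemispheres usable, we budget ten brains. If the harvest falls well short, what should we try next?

The budget treats every member of a population as accessible to the collecting tool. Expression tools, however, can leave many members unmarked, and pushing harder need not recruit them. When cultured cells receive several plasmids in a lipid reagent, many express only part of the set. The reason is unknown, and adding DNA does not fix it.

Here the peptide is being trusted to guarantee GFP, as one plasmid is trusted to guarantee its companions. Unmarked s-LNvs would be discarded, and we might waste weeks blaming the dissection or adding reporter copies.

This particular driver rarely labels sNPF-containing clock neurons, probably because it reflects only part of the gene's control. Even after antibody staining, expect under 0.5 s-LNvs per hemisphere in males and about zero in females, though both estimates are rough. The brains needed are k/(2rf), where k is the number of cells wanted, r the positives per hemisphere and f the usable fraction. Taking r as 0.4 gives 60/(2 × 0.4 × 0.75), or 100 brains, and live fluorescence may reveal fewer cells still. Change to PDF-GAL4, distinguish small from large cells by size, and recalculate the budget from a pilot count in males.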